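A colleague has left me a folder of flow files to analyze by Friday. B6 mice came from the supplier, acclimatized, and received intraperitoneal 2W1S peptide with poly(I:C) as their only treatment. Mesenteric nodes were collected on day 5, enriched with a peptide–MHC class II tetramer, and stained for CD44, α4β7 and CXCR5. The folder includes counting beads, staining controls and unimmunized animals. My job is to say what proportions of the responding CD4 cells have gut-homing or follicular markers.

Is there any reason not to take these percentages at face value? The one I know of belongs to adoptive transfers. Loading a mouse with 50,000 to 200,000 OT-II cells lifts the day 3 α4β7+ fraction above that seen with 5,000. These animals received only peptide and adjuvant, so the responders come from their own repertoire at its natural frequency. There is no transfer size to titrate, and the standard analysis applies.

1. I will check compensation against the single stains and inspect acquisition over time, removing stretches affected by clogs.

2. I will select live, single CD4 T cells, excluding anything in the dump channel, and then identify the tetramer-positive, CD44-high population. Unimmunized animals will show me the background in that gate.

3. I will place the α4β7 and CXCR5 boundaries using the staining controls and apply them consistently to samples acquired together.

4. For every mouse, I will calculate percentage positive = 100 × marker-positive responders / all responders. I will do this for each marker and for cells carrying both, recording the event counts so that sparse samples are obvious.

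5. I will convert events to cell numbers by multiplying them by beads added over beads acquired, adjusting for the portion of the sample counted. That shows whether a high percentage also represents many cells.

6. I will display one point per animal, with the group mean and a confidence interval. The mouse is the replicate, however many cells it contributed.

The legend will give the antigen, adjuvant, route and harvest day. I will describe the cells by their markers, since this staining does not directly show arrival in the intestine or entry into germinal centers. With that wording, I can report the values as the endogenous response to this immunization, and the files already in the folder are enough to finish the job.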